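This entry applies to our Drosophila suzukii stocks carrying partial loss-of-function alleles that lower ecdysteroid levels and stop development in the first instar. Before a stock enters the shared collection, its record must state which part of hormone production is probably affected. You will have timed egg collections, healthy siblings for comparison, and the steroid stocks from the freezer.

1. Establish when healthy siblings pupariate at 25°C, and plan to score just beforehand. Day 5 suits melanogaster, but timing needs checking in this species.

2. Put mutants and siblings on replicate foods containing vehicle, cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol, ecdysone or 20-hydroxyecdysone. Without the ketodiol and ketotriol, a late block can look identical to overall weakness.

3. Include melanogaster npc1a knockdowns, starting with 40 µg cholesterol per ml of food. They show how completely a real supply defect recovers.

4. Record body size and the percentages in L1, L2 and L3. Never pool L2 and L3 as "rescued." This is the step that matters most, because surplus early substrate can drive weakened enzymes hard enough for most larvae to molt once. Counting that molt as success wrongly points toward cholesterol supply.

5. Confirm that ecdysone gives plenty of L3 larvae. If it does not, troubleshoot before continuing, since it is your standard.

6. Calculate (precursor − vehicle)/(ecdysone − vehicle) from the L3 fractions. A value around one means the precursor matches the hormone. There is no validated cutoff, so weigh differences against variation between vials.

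7. Keep the cholesterol cultures. Enter "uptake or trafficking suspected" only if they develop essentially normally, since small, stalled L2 larvae show mere compensation.

8. For other stocks, inspect the series. Where poor rescue switches to full, enter that interval as the last limiting step. Where rescue builds gradually, enter "pathway-wide reduction suspected."

9. Measure nvd, spok, sro, phm, dib and sad transcripts in dissected ring glands, because a small gland alone lowers whole-body readings. Do not accept raised npc1a expression or higher titers on cholesterol as proof of faulty transport, as both also accompany low enzyme expression.

10. Mark the record provisional until expression agrees. These interpretations rest on a few melanogaster knockdowns, and dose, uptake or stability may shape the series.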